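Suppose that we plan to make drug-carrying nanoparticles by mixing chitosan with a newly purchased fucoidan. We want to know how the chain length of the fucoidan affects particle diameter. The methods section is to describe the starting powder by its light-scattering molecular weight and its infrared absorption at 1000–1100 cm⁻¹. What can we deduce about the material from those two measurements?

A hasty report would say "fucoidan confirmed" when neither signal depends on fucose or sulfate. Light scattering reports apparent mass, and those infrared bands come from carbon–oxygen bonds that sugar alcohols also have. One ApexBio powder sold as fucoidan shows the bands and reads near 10 kDa by SEC-MALS, for unexplained reasons, yet has almost no sulfur and yields mannitol as its only detectable sugar.

Identity must therefore come from the defining components. Sulfate absorbs near 1210–1260 cm⁻¹, so set aside a powder without that band. Glucose-rich products can have the band too, so you also need the sugars. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, dry, redissolve and run anion-exchange chromatography (HPAEC-PAD), including a mannitol standard.

Next, obtain carbon and sulfur by combustion. Moles of sulfur are proportional to %S/32, and moles of six-carbon residues to %C/72. If all sulfur is bound sulfate, dividing gives:

Sulfates per sugar = 2.25 × (%S/%C).

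Make the particles only once fucose proves to be a major sugar and sulfate is substantial.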